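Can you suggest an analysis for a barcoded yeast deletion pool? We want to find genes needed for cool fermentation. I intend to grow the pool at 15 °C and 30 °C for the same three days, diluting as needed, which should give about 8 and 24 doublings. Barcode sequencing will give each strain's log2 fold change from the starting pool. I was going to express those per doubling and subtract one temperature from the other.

Your warm pool will double three times as often as your cool one, and your subtraction assumes that fold changes grow in proportion. In a pooled Streptococcus pneumoniae CRISPRi library, they do not scale linearly between 7- and 14-generation conditions. Yeast barcodes may or may not do the same, but if they do, some apparent cold requirements could reflect run length.

The simplest protection is to harvest both temperatures at 8 doublings with the same dilution scheme.

If you keep the three-day design, plot warm against cool values and highlight strains with nearly no reads. Go ahead with division if you see a straight line of slope about three. If only highlighted strains curve off, give their values as bounds and scale the rest.

Otherwise, sample the 30 °C culture at 8 and 24 doublings, keeping handling alike. Proportional results there point to temperature or handling, which you should not normalize away. A continuing mismatch calls for a matched rerun or a try at cyclic LOESS, which aligns samples along smooth curves. Retest correction-dependent hits as individual deletion strains before accepting them.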